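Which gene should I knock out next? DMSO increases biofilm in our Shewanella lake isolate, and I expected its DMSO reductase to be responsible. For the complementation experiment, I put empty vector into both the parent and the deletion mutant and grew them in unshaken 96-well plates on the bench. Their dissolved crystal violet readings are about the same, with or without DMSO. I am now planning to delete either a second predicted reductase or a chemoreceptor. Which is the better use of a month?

Hold off on both, because your first candidate has not been excluded. Your parent strain also stopped responding once it carried the vector.

Anaerobic respiration can promote attachment mainly on the well floor. An empty vector can meanwhile build up the ring at the air–liquid boundary, and dissolving everything together lets that ring bury an otherwise twofold effect. How widely vectors do this is unknown, so check yours:

1. Repeat with plasmid-free parent and mutant beside the empty-vector and complemented strains, all with and without DMSO.
2. Stain and dry the wells, then photograph them sideways and from underneath **before adding solvent**.
3. Score rings and floors separately. If rings are heavy or differ between strains, measure background-corrected floor staining from the images as your primary outcome.
4. Compare each strain's DMSO response, and verify complementation by measuring dimethyl sulfide.

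If the parent's floor responds and the mutant's does not, stay with your original gene. A new deletion makes sense if the plasmid-free mutant keeps the floor response.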